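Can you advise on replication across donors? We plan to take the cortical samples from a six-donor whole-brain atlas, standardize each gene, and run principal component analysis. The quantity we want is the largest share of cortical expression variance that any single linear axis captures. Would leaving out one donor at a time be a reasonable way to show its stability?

You are discarding most structures before finding an axis, which can be costly when the axis is meant to reflect organization extending beyond the retained tissue. In partial least squares against position, keeping noncortical samples can yield gradients that better explain cortical myelination, probably because contrasts between structures help to identify brain-wide directions.

Your quantity, however, is defined by variance within cortex. The first principal component of those samples maximizes that variance by construction, so no axis learned elsewhere can capture more of it.

Go ahead with cortex alone. Omit each donor in turn, repeat the standardization and decomposition, and divide the first eigenvalue by the sum of all eigenvalues. Report the full-data value with the range of the six estimates, noting that these overlap in donors and aren't independent replicates.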